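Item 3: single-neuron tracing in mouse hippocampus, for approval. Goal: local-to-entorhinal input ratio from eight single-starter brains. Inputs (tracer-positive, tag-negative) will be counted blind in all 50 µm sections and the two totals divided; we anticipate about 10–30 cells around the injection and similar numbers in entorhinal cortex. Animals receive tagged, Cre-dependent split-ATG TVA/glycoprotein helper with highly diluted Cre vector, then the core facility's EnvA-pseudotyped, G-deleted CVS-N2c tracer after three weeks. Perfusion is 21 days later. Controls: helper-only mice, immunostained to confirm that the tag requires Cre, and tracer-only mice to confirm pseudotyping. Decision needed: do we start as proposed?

The Cre vector is highly diluted, but the helper is not, so thousands of neurons around the needle will hold helper genomes for three weeks without ever seeing Cre. When the EnvA-coated tracer arrives, it washes over all of them. Very little TVA is needed to admit it, far less protein than immunostaining needs to show a tag. Once inside, rabies amplifies itself and fills the cell with label. A neuron with trace receptor would therefore be tracer-positive and tag-negative at perfusion, which is exactly the definition of an input.

The split-ATG design should greatly reduce leak from the unrecombined cassette, but it does not guarantee that this batch is silent. Rare genomes can recombine during plasmid or vector production, and a single copy might supply enough TVA without a visible tag. Such cells would lie around the injection and probably carry too little glycoprotein to spread virus, inflating the local count while leaving the entorhinal count largely alone. With only 10–30 local cells expected, even five false ones would matter, and the bias would recur in all eight brains.

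Neither control tests this route. Helper-only mice never meet the tracer, the most sensitive detector of TVA, and tracer-only mice have no receptor to leak, although they do address unpseudotyped virus. Other concerns are smaller. Blind counting of every section removes sampling error and limits observer bias, and cells split between sections should affect both totals roughly alike. Three weeks is reasonable for helper expression, and the low toxicity of CVS-N2c makes starter survival to 21 days plausible.

We should hold the eight tracing animals until about three mice have received helper and tracer without Cre, using the same batches, doses, intervals and counting. This costs six weeks, but false inputs could not be identified afterwards in the experimental brains. If those mice show essentially no labelled cells, we start as proposed. If they show more than about one per brain, we lower the helper dose or replace the batch, and repeat that control before tracing.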